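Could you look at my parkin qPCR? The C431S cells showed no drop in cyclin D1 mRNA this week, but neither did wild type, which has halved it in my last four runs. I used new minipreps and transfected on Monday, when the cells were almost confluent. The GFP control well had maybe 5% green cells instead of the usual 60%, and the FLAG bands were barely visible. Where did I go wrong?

Your transfection failed, most likely because the cells were too dense. With 5% green cells and barely any FLAG, even halving cyclin D1 in every transfected cell would lower the total by only 2 or 3%, which qPCR can't resolve. This run doesn't undermine your previous four, and it tells you nothing about C431S yet.

Nearly confluent cells divide less and often transfect poorly. Crowding can also lower cyclin D1 by itself. Split a healthy culture and seed the day before so that it is about 60 to 70% confluent at transfection, or whatever density your good runs used.

The new minipreps are the other suspect, since they can carry endotoxin or salt, and leftover RNA inflates the concentration reading. If the GFP plasmid was an old, proven stock, the preps can't explain that well, which points to the cells or reagent. If it was new too, the DNA is just as plausible as the density. Run about 200 ng of each beside an old prep and look for a similarly bright supercoiled band. If they look poor, make endotoxin-free midipreps of wild type and mutant together.

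The quickest way to separate these is four wells, with old and new DNA each at your usual density and near confluence. Check GFP or FLAG the next day. If all four are poor, try fresh transfection reagent, then test for mycoplasma and thaw an earlier passage.

Once efficiency is back, repeat vector, wild type and C431S side by side. Look at the GFP well before extracting any RNA, and only go ahead if it is near your usual 60%. You can compare the mutant when its FLAG band matches wild type and wild type halves cyclin D1 again.

Even then, losing repression with C431S wouldn't prove that it needs ligase activity, since the mutation may also impair parkin's own function as a transcriptional repressor. If you want to separate the two, try wild type with an N-terminal nuclear export signal, which moves the intact enzyme away from DNA. The separation may be less clean in transient transfections, so confirm nuclear depletion, matched expression and retained ligase activity.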